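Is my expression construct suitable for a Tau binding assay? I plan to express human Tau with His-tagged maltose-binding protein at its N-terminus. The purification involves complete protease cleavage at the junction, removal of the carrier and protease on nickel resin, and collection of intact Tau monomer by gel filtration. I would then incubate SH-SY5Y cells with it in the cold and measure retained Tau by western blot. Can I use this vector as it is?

Tagging the N-terminus is the usual approach, and its weakness appears when a bulky partner stays attached: APEX2 in that position can abolish monomeric Tau's binding to SH-SY5Y cells. For a bait that keeps its enzyme, you would start at the C-terminus.

Your carrier, however, is cleanly cut off and removed before the assay, so the cells receive untagged Tau and recloning would gain you nothing. Keep the vector. Apply about 200 nM Tau for 30 minutes at 4 °C, wash cold, and blot beside the input and untreated cells.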